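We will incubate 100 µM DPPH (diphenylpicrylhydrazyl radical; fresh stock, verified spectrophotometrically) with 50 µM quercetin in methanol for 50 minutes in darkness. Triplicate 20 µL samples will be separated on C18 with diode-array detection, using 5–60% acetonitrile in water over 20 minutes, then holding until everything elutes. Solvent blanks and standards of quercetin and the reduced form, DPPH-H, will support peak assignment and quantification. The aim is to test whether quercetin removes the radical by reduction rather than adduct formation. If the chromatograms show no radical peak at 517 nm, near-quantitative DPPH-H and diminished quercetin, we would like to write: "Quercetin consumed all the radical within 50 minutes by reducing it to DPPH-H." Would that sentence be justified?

Let's see whether there is enough quercetin first. You have two radicals per molecule, and its catechol ring can supply two hydrogen atoms, with further oxidation possible in methanol, so complete consumption is plausible. The stock is verified, and darkness excludes photobleaching. A stable adduct would tie up DPPH, so near-quantitative DPPH-H against a standard would leave little room for one.

But the sentence describes the vial at 50 minutes, and the detector sees the sample only after separation. Any surviving radical has to reach it as radical. Holding until everything elutes deals with retention, but what establishes survival? The blanks and standards contain no radical, and the stock was checked without a column. We call DPPH stable, yet it is an oxidant, and you inject at most 2 nmol. Being hydrophobic, it will spend much of that gradient sitting on the column, exposed to the packing and to trace reductants in many millilitres of eluent.

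If it were reduced there, you would get no radical peak and near-quantitative DPPH-H, exactly your hoped-for result. Does diminished quercetin rescue the argument? It supports some reaction, but partial reaction also diminishes it, and the variable stoichiometry prevents a tight balance. DPPH may well survive your method, but nothing here shows that it does. The reaction could also continue while samples await injection.

So the sentence isn't yet justified. Carry 100 µM DPPH without quercetin through the same incubation and separation, and read the reaction mixture's visible spectrum directly at 50 minutes against your DPPH-H standard. If the control elutes as radical with little DPPH-H, and the mixture has already lost its radical band, write that quercetin consumed all detectable radical within 50 minutes, predominantly by reducing it to DPPH-H.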